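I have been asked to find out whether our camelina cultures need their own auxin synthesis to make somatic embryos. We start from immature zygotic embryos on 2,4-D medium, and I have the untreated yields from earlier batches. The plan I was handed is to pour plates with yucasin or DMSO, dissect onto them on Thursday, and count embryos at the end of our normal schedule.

What catches my eye is that the embryos would meet yucasin the moment they leave the seed. In Arabidopsis that can kill them all, whereas one day without it lets them survive. If camelina behaves similarly, I could count zero embryos on dead tissue and wrongly credit an auxin requirement, with perfect DMSO plates alongside.

That warning comes from just one lab, and I cannot assume it carries across species, so I need a pilot. I will expose one set at dissection and keep another on plain induction medium until Friday. Each schedule gets matched solvent controls, and I will move every group on Friday to equalize handling. I can borrow 50, 100 and 150 µM as starting doses.

My score sheet needs columns for growth, bleaching and survival, apart from embryo number. If only immediate exposure kills, I will adopt the delay. If both schedules kill, I will lower the dose or wait longer. I will interpret yield only where explants live, remembering that auxin made before transfer could contribute to initiation.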